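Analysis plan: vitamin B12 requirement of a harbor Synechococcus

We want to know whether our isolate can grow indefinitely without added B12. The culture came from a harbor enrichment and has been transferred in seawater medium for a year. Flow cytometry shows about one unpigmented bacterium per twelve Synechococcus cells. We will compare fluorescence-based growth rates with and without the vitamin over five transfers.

The comparison requires bacteria-free clones, because companions could supply B12. Pour-plate colonies often remain contaminated, probably by swimmers, while liquid dilution removes partners the cyanobacteria need. We will therefore grow colonies on a membrane above living helpers.

We will prepare 0.3% low-melting-point seawater agarose with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate, adding 100,000 Alteromonas cells/mL at 35°C. Once set, it will receive a 0.2 µm polyethersulfone filter, followed immediately by 10 µL spots averaging 5, 2.5 or 1.25 cyanobacteria. Spots will be dried completely in a laminar flow hood so that contaminants cannot swim.

After four to six weeks, we will compare colony counts with input. Full recovery at 1.25 cells per spot leaves exp(−1.25), or 29%, empty. If recovery is much lower, we will report clonality as uncertain.

Colonies from the most dilute spots qualify only if marine broth stays clear for three days and SYBR staining reveals no chlorophyll-free cells. Purification can fail, so both checks will be repeated after scale-up and at the final transfer.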